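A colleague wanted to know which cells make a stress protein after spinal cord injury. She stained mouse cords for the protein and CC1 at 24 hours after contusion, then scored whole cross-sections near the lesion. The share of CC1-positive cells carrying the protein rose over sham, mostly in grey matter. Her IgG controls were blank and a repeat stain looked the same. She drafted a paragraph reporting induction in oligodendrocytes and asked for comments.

The conclusion does not yet follow, because the cells driving it may be neurons. CC1 can appear in grey matter neurons near a day-old contusion while remaining dependable in shams and injured white matter. Her two groups may therefore contain different cell types under one label. Neither blank IgG nor reproducibility tests that possibility.

She should split grey from white matter at matched distances from the epicenter, then co-stain CC1 and the protein with NeuN and compare cellular overlap between groups. This measurement matters because the neuronal labelling is thinly documented and its frequency is unknown. Large cells with large, pale nuclei remain suspect even without NeuN, which can fade after injury.

Above all, she should require nuclear SOX10 alongside CC1, recalculate each animal's positive rate for confirmed oligodendrocytes and neurons, and see whether the increase holds. For now, oligodendrocyte claims belong only to her white matter data. The paragraph should say that the protein appears in unidentified grey matter cells that may be neurons. Even "consistent with oligodendrocytes" would overstate it.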